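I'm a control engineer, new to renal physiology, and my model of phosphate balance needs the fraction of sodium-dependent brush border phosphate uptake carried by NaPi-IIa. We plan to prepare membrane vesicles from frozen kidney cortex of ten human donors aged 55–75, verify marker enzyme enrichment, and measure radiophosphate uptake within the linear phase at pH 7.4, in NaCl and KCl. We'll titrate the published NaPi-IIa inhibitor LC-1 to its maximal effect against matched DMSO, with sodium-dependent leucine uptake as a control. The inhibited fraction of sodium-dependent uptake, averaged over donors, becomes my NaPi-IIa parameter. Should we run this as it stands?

The model needs the share of uptake carried by NaPi-IIa, whereas the experiment records the share removed by LC-1. Several possible gaps between those quantities are already covered. Marker enrichment checks membrane identity, linear uptake approximates initial rates, and KCl removes the sodium-independent component. Freezing may reduce activity, but a uniform loss cancels in a fraction. Leucine uptake would expose leaky vesicles or a drug that collapses the sodium gradient.

What remains is whether the maximal effect of LC-1 means complete and selective blockade of human NaPi-IIa. The brush border also contains NaPi-IIc and PiT-2. Publication as a NaPi-IIa inhibitor does not by itself establish that a compound spares these at the top of a titration, and potency and selectivity can differ between species. If LC-1 also blocks the closely related NaPi-IIc, the fraction will be too high. If it inhibits only partially, or reaches its solubility limit first, the plateau will leave NaPi-IIa activity that gets assigned to other carriers. Either case could give a smooth curve, normal leucine uptake and good agreement among ten donors.

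In control terms, the parameter is not identifiable from this measurement. The output is the sum of each transporter's share multiplied by its fractional inhibition, and those gains have been assumed to be one for NaPi-IIa and zero for the rest. The dominance of NaPi-IIa in rodents offers no safe cross-check, since NaPi-IIc loss causes substantial phosphate wasting in humans but little in mice.

Whether LC-1 actually misbehaves is uncertain, but the risk bears directly on the only number sought, so the plan should not run unchanged. First titrate it against human NaPi-IIa, NaPi-IIc and PiT-2 expressed separately, at the intended pH and phosphate concentration. Then use a selective concentration on the vesicles, correcting for any incomplete blockade. If none exists, the result is only an LC-1-sensitive fraction and should not become the NaPi-IIa parameter.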